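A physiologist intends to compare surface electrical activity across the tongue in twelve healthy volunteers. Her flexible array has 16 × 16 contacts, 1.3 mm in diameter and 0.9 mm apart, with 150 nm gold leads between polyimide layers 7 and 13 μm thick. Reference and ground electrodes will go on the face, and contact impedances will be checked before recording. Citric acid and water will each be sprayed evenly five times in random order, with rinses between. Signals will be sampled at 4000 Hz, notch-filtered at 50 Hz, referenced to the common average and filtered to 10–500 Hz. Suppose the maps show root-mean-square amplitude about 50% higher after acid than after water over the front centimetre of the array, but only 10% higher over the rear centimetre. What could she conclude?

Starting with the array, the polyimide insulates the gold leads but also couples them capacitively. A rough allowance of 10 pF gives about 30 megohms at 500 Hz, against wet contact impedances of perhaps tens to hundreds of kilohms. Leakage should be around 1% or less. It would also blur differences, so it cannot plausibly create a contrast between regions centred over two centimetres apart.

The acid does more than stimulate taste, since it conducts better than water and changes the gold interface after the impedance check. However, steady electrode offsets fall below the 10 Hz cutoff, and better conduction generally lowers noise and shunts signals. Even spraying, rinsing and random order further weaken this explanation for a 50% rise concentrated at the front, provided the rise outlasts the spray transient and the contacts stay seated.

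Sourness also provokes salivation and tongue tensing, which water won't match, although it does control for spray impact and cooling. The contacts lie over muscle, and 10–500 Hz is the electromyographic band, whereas taste receptor potentials are mostly slower. Muscle could therefore supply much or all of the increase. That is still tongue electrical activity, but it limits what she can say about the source.

She could conclude that citric acid raises surface electrical activity relative to water, and proportionally more at the front of the sampled area than at the rear. The percentages apply to common-average-referenced signals, so the small rear rise need not originate there. The maps would not by themselves establish greater taste sensitivity or taste bud density at the tip.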